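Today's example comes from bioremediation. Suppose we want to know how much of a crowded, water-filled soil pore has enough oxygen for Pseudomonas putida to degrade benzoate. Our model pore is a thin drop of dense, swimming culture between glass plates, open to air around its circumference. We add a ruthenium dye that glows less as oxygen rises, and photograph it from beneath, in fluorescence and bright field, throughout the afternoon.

The light we collect must pass through whatever lies on the bottom plate. If bacteria exhaust the central oxygen, stop swimming and sink, they put a scattering screen in that path. Convert every pixel, and you will credit the suffocated centre with oxygen it does not have. Would a standard with equally many cells rescue you? Not reliably, because its cells are spread through the depth.

So we let bright field tell us where the dye can be trusted. In every frame, outline any dense core, confirming immobility at high magnification. Cover it and label it inferred anoxic. Only in the remaining, motile region do we divide background-corrected brightness by its air-saturated value to get F. For linear quenching, the fraction of air saturation is (F₀/F − 1)/(F₀ − 1), with F₀ the oxygen-free ratio.

Now, this picture comes from E. coli, and you must check it for our organism. Does oxygen approach zero at the core's border? Do cells keep swimming in aerated medium with the same benzoate concentration? Cells that settle for another reason tell us nothing about anoxia. To measure the centre directly, turn to lifetime imaging.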